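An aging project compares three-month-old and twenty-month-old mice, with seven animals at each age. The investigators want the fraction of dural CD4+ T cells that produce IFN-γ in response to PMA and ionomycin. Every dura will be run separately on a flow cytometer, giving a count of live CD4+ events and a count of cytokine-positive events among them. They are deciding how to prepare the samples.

Suppose a dura holds N CD4+ T cells, and a fraction s reaches the detector alive. The measurement rests on n = sN cells, so a positive fraction p has counting standard error √(p(1−p)/(sN)). At p = 0.10, that is one percentage point for 900 cells and three for 100. If producers die preferentially, p itself also shifts.

The animal fixes N, leaving s to be improved. Cytokine accumulation requires stimulation, and cytometry requires dissociation, but stimulants can enter a thin membrane without its being dissociated. Either step can therefore come first. The customary choice, digestion first, is reported to give substantially worse viability in dura.

It follows that the intact dura should be stimulated first, for 4 hours at 37°C in culture medium with 20 ng/mL PMA, 1 µg/mL ionomycin and brefeldin A. Afterwards, digest for 30 minutes with 2.5 mg/mL collagenase D and 125 µg/mL DNase I, then filter and stain.

The premise about survival remains unquantified and comes from a single laboratory. Check it by comparing live CD4+ yields from matched duras processed each way.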